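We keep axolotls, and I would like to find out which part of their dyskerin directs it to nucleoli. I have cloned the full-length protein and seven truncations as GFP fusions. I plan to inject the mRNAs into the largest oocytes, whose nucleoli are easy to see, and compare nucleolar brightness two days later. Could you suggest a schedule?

Start with embryos, and hold back the truncations. A large oocyte built its nucleoli long before your injection. In Xenopus, tagged dyskerin enters the oocyte nucleus without detectably joining them, although its partners Gar1 and Nhp2 do. It does accumulate in embryos, probably because dividing cells build new complexes, whereas the oocyte's sites are filled and rarely vacated. If axolotls behave similarly, all eight constructs would look untargeted.

1. Inject full-length mRNA into one- or two-cell embryos. Borrow the frog starting range of 100–500 pg, and titrate to the lowest clearly visible dose.
2. Inject some oocytes too, since the frog evidence is limited and may not transfer. Include tagged fibrillarin as a positive control in both systems.
3. Image embryos after gastrulation, judging by stage because axolotls develop more slowly.
4. In unwashed nuclei, subtract background and divide nucleolar by nucleoplasmic intensity. Values near or below one mean no enrichment.
5. Run the truncations only where full-length dyskerin is clearly enriched, so that there is targeting to lose.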